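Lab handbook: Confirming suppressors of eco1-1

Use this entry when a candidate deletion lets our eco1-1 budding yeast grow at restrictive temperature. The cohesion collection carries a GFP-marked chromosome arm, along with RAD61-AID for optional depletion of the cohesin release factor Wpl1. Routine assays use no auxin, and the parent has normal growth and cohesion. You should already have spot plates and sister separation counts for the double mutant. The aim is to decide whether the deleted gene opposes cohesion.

A quick call could list an irrelevant gene as a cohesion antagonist. Losing Wpl1 suppresses eco1-1, and a degron can deplete its protein substantially without auxin or TIR1. The parent may tolerate this, so its health proves little.

1. Score tagged eco1-1 and the untagged double mutant first, because these most directly reveal which change rescues.
2. Complete all four genotypes with each RAD61 allele. A common tag can affect each genotype differently.
3. Blot uninduced, stage-matched cells with anti-Wpl1. Tag antibodies give no untagged reference.
4. Subtract the eco1-1 fraction with cohered sisters from the double-mutant fraction within each background, to isolate the deletion's contribution. Use independent cultures for error estimates.
5. Record rescue without the tag as the deletion's, rescue by the tag alone as tag suppression, and rescue needing both as joint, so that later users know which alleles matter.
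6. If Wpl1 is low, restore normal expression. Rescue caused by dosage should reverse.

Many tags are innocuous. Once abundance and mutant phenotypes match untagged controls, interpret the crosses as usual.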